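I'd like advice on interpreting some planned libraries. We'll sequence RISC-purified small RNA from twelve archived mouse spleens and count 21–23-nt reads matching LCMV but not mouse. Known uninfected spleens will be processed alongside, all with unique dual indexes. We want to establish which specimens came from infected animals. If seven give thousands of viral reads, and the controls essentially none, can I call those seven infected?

Cross-contamination is the obvious worry, but dual indexing and clean controls handled alongside would answer it.

A subtler issue is that a size window can pool different molecules under one name. LCMV yields abundant 5′-end fragments with a non-templated G, apparently made largely without Dicer. They persist through RISC purification, and although most are 20 nt, the longer ones enter your range. That misleads anyone who reads the total as siRNA abundance.

For it to mislead you, though, the extra molecules would have to mean something different for your question. You are asking only whether the animal was infected, and a viral end fragment is just as good evidence of that as a viral siRNA.

So yes, that result would support calling all seven infected. Count the reads as planned, with no separate tally, and report them as LCMV-derived small RNAs.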